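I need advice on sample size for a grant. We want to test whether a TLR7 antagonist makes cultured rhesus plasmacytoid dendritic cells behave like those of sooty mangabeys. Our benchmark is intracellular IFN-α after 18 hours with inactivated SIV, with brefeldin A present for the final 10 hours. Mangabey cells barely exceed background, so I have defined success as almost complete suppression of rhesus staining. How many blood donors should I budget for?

Your power calculation depends on a benchmark that may be far too low. Having brefeldin A present for the final 10 hours leaves the first 8 open for secretion. Mangabey cells respond vigorously by hour 2 and wind down ahead of rhesus cells, so much of their interferon can escape before you trap it. You could end up tuning a drug to abolish a response that mangabeys actually make.

First, rebuild the benchmark. Start cultures from both species directly after bleeding, as even a few hours' delay may cost mangabey responsiveness. Give 10 µg/mL brefeldin A at hour 2 and keep the 18-hour harvest. Expect a substantial minority of mangabey pDCs to stain.

Second, verify the timing, because direct evidence comparing block times is limited. Test additions at hours 2, 4 and 8 on one draw, and follow IFN-α mRNA in unblocked wells at hours 2, 4, 8 and 18.

Finally, set separate targets for response size and duration, and calculate donor numbers from the revised effect and its variability.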